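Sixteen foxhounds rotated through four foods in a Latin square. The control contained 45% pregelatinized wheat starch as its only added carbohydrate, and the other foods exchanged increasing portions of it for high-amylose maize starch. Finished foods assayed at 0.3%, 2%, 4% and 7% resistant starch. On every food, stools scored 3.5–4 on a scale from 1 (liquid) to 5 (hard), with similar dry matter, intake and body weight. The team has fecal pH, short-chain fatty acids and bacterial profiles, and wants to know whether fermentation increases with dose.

Establish first that the control dogs were well, because every treatment effect is measured from them. The reason follows from how a fecal value arises.

Bacteria make acids from material reaching the colon, the gut absorbs most of them, and the remainder leaves mixed with solids and water. Therefore:

Wet concentration = amount per gram of dry feces × dry matter fraction.

Dividing by that fraction removes dilution. It leaves any disturbance of transit, absorption or the microbes themselves. Roughly, then:

Dry-basis difference from control = resistant starch effect + effect of unequal tolerance.

The last term can dominate when a control replaces starch with about 45% dextrose. Such food can cause diarrhea, probably osmotic, with high pH, scant acids and altered microbiota, even while tolerated foods barely differ from one another. Evidence across laboratories is mixed, which is why each team should inspect its own stool records.

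Here the 45% ingredient is digestible starch, and stools, intake and weight give no sign of intolerance. There is no sugar load or sick control, so the ordinary analysis is appropriate:

1. Divide each wet acid concentration by its sample's dry matter fraction.
2. Fit acids and pH with diet and period as fixed effects and dog as a random effect.
3. Keep all four foods, and estimate every pairwise difference with confidence intervals adjusted for multiple comparisons.
4. Test the trend against the assayed levels of 0.3%, 2%, 4% and 7%. These describe the foods and only approximate what enters the colon.
5. Analyze bacterial profiles with the same repeated-measures structure, controlling the false discovery rate, and report diversity alongside stool scores.

If acids rise and pH falls with dose, the team can read that as evidence that the resistant starch source increased fermentation. The control stands as a valid baseline.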